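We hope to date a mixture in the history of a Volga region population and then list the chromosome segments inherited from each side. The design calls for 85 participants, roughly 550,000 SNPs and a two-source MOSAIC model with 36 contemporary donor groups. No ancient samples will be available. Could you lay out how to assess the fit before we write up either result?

Base the assessment on expected accuracy and Rst, a statistic describing how differently your donor groups relate to the two sources. A large Fst between sources looks reassuring, but in real human fits it shows virtually no correlation with expected accuracy. Rst does show one, explaining roughly ten percent of the variance.

First, label each segment with its most probable ancestry and assemble partial source genomes, a and b. If the minor ancestry is nearly absent, set the fit aside, because its Fst estimates will be unreliable.

Second, estimate Fst between the sources and from each source to all 36 groups. Use the Weir–Cockerham estimator with the counts available at each site, and divide the summed numerators by the summed denominators.

Third, writing F for Fst, calculate [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) for each group p, and average to get Rst. A group at 0.02 from one source and 0.08 from the other would contribute 0.072, while one at 0.05 from both would contribute zero.

Fourth, use haploid ancestry probabilities X at G positions to find E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], and average over ancestries. This flatters true accuracy, to a degree that changes with Rst.

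Fifth, investigate if Rst is low relative to similar fits, since a firm boundary has not been established. Look for a single group closest to both sources, and consider fewer sources. Compare your date with GLOBETROTTER's, because very low Rst can accompany a much younger date with a narrow interval. Simulate your fitted event, withholding the sources, and check whether Rst and true accuracy both decline as the donors worsen. Poor surrogates are one possible cause, and sources blurred by a poor fit are another. If the evidence points to the panels, try closer donors first and reassess.

Publish Rst, E[r²] and source Fst together, and use the first two to decide whether to release the segment list.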